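A genome analyst who finds no short reads supporting a known duplication naturally assumes that its junction looks just like normal DNA. Usually the junction is distinctive, but few clean reads cross it, probably because it sequences poorly. A method that recovers sequences unevenly can make something present seem absent.

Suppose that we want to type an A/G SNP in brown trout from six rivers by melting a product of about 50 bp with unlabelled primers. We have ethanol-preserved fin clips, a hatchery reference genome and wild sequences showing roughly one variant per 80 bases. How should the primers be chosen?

Both alleles must survive copying to be seen, and primers will cover most of this variable stretch. Like the missing junction, a chromosome that mismatches a primer may leave little signal, although here the probable reason is weak annealing. Heterozygous fish would be undercounted.

In plants, even a mismatch beneath a primer's 5' end can shift a heterozygote's curve toward the perfectly matched allele's homozygote. Suspect the same in trout. Align the wild sequences and place both primers on sites that are invariant from end to end. Melt about two dozen fish drawn from all six rivers, and repeat any that give an extra heterozygote shape. Sequence members of every curve group, including apparent homozygotes, with outside primers, and replace any assay whose primer sites vary.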